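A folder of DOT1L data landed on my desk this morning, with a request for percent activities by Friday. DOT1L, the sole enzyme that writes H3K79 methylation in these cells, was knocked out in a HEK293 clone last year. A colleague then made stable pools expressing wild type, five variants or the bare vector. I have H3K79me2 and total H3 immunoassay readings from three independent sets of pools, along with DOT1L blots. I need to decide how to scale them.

First I will fix the endpoints, with bare vector at 0% and wild-type rescue at 100% in each set of pools. After dividing H3K79me2 by total H3, I will score each variant as 100 × (variant − vector)/(wild type − vector).

Is the vector a fair blank? I would hesitate with EZH2, whose paralog EZH1 can build up in a knockout and subside after even an inactive rescue. There the unrescued cells may hold extra methylation, and zero belongs with a catalytically dead construct. But DOT1L is the only writer of this mark here, so no substitute can raise the vector reading. The clone has also been without DOT1L long enough to dilute out its old methylation. What remains is assay background common to every pool, and I have no reason to order another construct.

I will make sure the readings fall within the standard curves, show the three scores for each variant, and note any poorly expressed protein beside its result. Friday is realistic.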